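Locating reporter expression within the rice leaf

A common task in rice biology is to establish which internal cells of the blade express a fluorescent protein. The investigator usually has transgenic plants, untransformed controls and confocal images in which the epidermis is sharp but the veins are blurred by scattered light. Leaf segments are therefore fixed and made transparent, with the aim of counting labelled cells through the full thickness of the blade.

The exact identity of the protein is the first thing to establish, because even proteins of similar colour survive ClearSee differently. Brief fixation can yield a transparent specimen that has lost its signal, so that positive cells are scored as negative. Slow entry of fixative through the leaf surface may be responsible, although this is unproven.

Allow 1.5 hours of fixation for mTurquoise2, mKOκ or tdTomato. For mClover3, both surface scraping and three hours of fixation are required. For mNeonGreen, scraping and even overnight fixation are inadequate. Change that reporter, or scrape a live segment about 4 cm long and mount it in phosphate-buffered saline (PBS), scraped face towards the objective.

Tissue for clearing is prepared in five steps.

1. For mClover3, scrape the adaxial surface two or three times with a sharp razor, keeping it wet. Confirm that the cells of interest remain intact.
2. Promptly cut 5 mm segments into 4% formaldehyde, freshly prepared from paraformaldehyde, containing 0.1% Silwet L-77.
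3. Hold under vacuum at room temperature for the entire fixation. Release and reapply the vacuum five times initially and then every 15 minutes. Sinking does not show that a segment is fixed.
4. Wash twice in PBS, for one minute each time.
5. Agitate gently at room temperature in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v), renewed every one to three days. Young leaves take four days and older ones up to four weeks.

These conditions rest on limited, qualitative evidence, so try them first on a known positive line. Image live scraped, freshly fixed and cleared pieces of one leaf at matched settings and depth. Include identically treated wild type, which shows background but cannot expose reporter loss. If shallow cells are bright alive and dim once cleared, revisit scraping and fixation before counting.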